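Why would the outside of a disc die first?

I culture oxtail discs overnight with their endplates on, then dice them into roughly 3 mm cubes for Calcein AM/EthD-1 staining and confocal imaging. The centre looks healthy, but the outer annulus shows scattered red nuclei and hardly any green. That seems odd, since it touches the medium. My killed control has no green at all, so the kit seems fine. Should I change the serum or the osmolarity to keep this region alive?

Before changing your medium, stain outer annulus from a disc you have just dissected. If that also looks dead, suspect the assay. Calcein AM seems to enter this dense matrix poorly, even in little cubes, while EthD-1 still finds the few dead cells. Tissue that is about nine-tenths alive can score almost zero. The nucleus is less affected, and a killed control has no living cells to miss.

The remedy is to loosen the matrix first. Put your cubes, including both controls, in serum-free, high-glucose DMEM with 1 mg/mL Collagenase P for an hour at 37°C. Move each into 1 mL serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1 for a second hour at 37°C in the dark. Rinse twice, mount in PBS and image straight away, choosing settings from both controls.

Score 100 × green/(green + red) over at least three undamaged fields per cube. Trust your cultures only when fresh tissue tops about 85% in every region. Don't count on longer staining instead, although that option has barely been tested.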